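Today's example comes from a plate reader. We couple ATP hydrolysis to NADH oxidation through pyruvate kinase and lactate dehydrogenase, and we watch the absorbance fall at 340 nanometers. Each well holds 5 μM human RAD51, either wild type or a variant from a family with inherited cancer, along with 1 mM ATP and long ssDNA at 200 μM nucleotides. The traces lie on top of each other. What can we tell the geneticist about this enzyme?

We cannot tell her much yet. Divide 200 by 5 and you get forty nucleotides for a subunit that occupies three. You may think that guarantees full activity, but RAD51's response to DNA is shaped like a hill, and we are on the far slope. Out here, wild type can lose close to half its speed while a sluggish variant loses little. The traces then coincide, whatever instrument records them.

Nobody has established why the rate falls, and documented masking is scarce, so let the plate show you. Give each protein eight wells, containing 0, 5, 10, 15, 20, 30, 50 and 150 μM nucleotides, with everything else fixed. Expect the wild-type summit near 15, but find it in your coupling buffer and make the comparison there.

Now look at the variant's summit. If it is lower but in the same place, weak binding is unlikely, since more DNA fails to help. If it lies farther right, suspect binding or filament assembly, verify your protein concentrations and measure binding independently. Then send the geneticist both complete curves.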